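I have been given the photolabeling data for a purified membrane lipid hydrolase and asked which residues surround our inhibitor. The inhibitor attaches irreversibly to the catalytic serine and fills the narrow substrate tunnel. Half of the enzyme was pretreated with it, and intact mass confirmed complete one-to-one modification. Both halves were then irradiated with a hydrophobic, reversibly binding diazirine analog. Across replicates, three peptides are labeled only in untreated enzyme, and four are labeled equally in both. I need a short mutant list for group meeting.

Most people would start by keeping the three peptides that pretreatment protects, and I think that is right here. I would hesitate if the competitor were a small, weak, reversible ligand. A tighter probe can beat even a hundredfold excess of such a compound, or settle next to it in a spacious pocket. I would then have to leave unprotected sites open and weigh them by saturation and independent evidence.

Our inhibitor, though, is covalently attached to essentially every pretreated enzyme molecule before the probe arrives. The probe cannot exchange with it, whatever its affinity, and the filled tunnel leaves no room for both. Labeling that continues unchanged must come from probe sitting outside the space the inhibitor occupies. Those four peptides do not answer my question, and I can put them aside without more experiments.

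I will tabulate labeled area over total area for each peptide, map the three protected adducts, and model the inhibitor in the tunnel. Then I will choose lining residues, sparing the catalytic ones, and test each mutant's basal activity and rate of inactivation.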